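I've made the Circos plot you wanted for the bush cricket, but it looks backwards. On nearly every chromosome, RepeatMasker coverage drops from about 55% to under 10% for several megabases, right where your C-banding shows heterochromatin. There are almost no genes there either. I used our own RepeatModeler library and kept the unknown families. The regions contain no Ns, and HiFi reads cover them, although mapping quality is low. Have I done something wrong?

Probably not. Those regions are almost certainly satellite arrays, which fits the C-bands, scarce genes and ambiguous mapping. RepeatModeler often misses satellites, so keeping the unknown families doesn't rescue them, and RepeatMasker's own tandem search targets short units.

- Confirm by running one region through ModDotPlot, where arrays appear as blocks of high self-similarity.
- Run TRASH or Tandem Repeats Finder (maximum period 2000), and add the monomers to your library as dimers before rerunning RepeatMasker.
- If little turns up, the unit may be longer, so estimate it from the diagonal spacing in a zoomed dot plot.

Plot satellites as their own Circos track, and the troughs should fill. Include them in your softmask and repeat total, merging overlaps so each base counts once. Check read depth without a mapping quality filter too, since a large excess means the arrays are collapsed.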